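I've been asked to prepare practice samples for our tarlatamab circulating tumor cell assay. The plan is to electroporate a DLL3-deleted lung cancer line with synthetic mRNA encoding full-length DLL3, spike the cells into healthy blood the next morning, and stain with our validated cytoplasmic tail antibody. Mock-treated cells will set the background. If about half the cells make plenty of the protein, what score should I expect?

I would be counting a whole protein by one short stretch of it. That can give a low answer, because any forms lacking the stretch are scored as empty. In patients, altered splicing can apparently change DLL3's tail while preserving the extracellular site for tarlatamab. A negative there means only "cytoplasmic epitope not detected" until the outer domain and transcript have been examined.

For that to happen here, the cells would need a way to make differently spliced messages. They have no DLL3 gene to transcribe, and the message that I supply is translated in the cytoplasm without passing through nuclear splicing. It encodes the complete tail along with the drug's binding site.

So I expect about half of the recovered tumor cells to stain. I'll use the tail antibody alone, set the threshold on the mock cells, and divide positive tumor cells by all tumor cells as usual.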